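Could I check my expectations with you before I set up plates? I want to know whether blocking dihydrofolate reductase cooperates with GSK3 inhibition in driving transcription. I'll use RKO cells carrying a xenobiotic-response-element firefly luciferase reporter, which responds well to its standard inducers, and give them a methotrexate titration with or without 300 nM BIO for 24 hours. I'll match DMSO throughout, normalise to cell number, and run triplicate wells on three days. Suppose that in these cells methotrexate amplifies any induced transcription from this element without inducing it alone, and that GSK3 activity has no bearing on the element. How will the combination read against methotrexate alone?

The prediction depends on whether anything in the wells induces the element, which reports aryl hydrocarbon receptor (AhR) activity. Matched DMSO and any weak ligands in the medium contribute equally to both arms. Methotrexate slows growth, but normalisation largely handles that, and it does not induce the element alone.

BIO, however, is 6-bromoindirubin-3′-oxime. Indirubins are potent AhR agonists, and BIO retains this activity independently of kinase inhibition. To matter, it need only activate the receptor appreciably at 300 nM, which is likely in cells with a responsive reporter. It therefore supplies the induced transcription that methotrexate is assumed to amplify, even though GSK3 is irrelevant to the element.

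The combination should read above methotrexate alone, which stays near baseline. BIO alone should raise the signal, and methotrexate should raise it further with dose until saturation or toxicity intervenes. This will resemble cooperation with GSK3 inhibition but will reflect amplified AhR agonism. To separate them, include the structurally unrelated GSK3 inhibitor CHIR99021, which should show no such cooperation, and 1-methyl-BIO, which spares GSK3 but activates AhR and should reproduce it. The AhR antagonist CH-223191 should suppress the BIO response.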